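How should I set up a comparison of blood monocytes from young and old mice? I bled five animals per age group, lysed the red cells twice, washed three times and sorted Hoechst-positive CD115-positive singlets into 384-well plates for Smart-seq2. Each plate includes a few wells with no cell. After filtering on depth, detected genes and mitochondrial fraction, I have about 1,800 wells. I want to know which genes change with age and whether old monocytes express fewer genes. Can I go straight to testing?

Measure haemoglobin transcripts in every well first, and plan to put the result in your model. Even after a preparation like yours, roughly 40% of passing wells can contain them, sometimes at very high levels.

Hoechst tells you that a sorted drop held a nucleus. A surviving red cell or reticulocyte is small and has no nucleus, so it can share that drop unnoticed. The monocyte supplies enough genes to pass your filters, while the passenger's globin takes up reads. If this happens more in one age group, it can resemble an effect of ageing.

1. For each well, average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Record globin counts divided by total counts too.
2. Draw histograms of the score and of each gene. Look for a peak near zero and higher peaks where the genes rise together. Separate peaks suggest co-sorted cells, whereas an even background shared by your empty wells suggests ambient RNA.
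3. Define tiers by cutting at your own valleys, since their positions depend on depth and scaling. Without valleys, use the continuous score.
4. Keep every well with a clear monocyte identity and adequate non-globin depth. Globin alone does not make a cell erythroid, and treating positive wells as outliers could cost you hundreds of monocytes.
5. Fit both expression and detected gene number with age and tier as predictors, accounting for mouse as the unit of replication.
6. Tabulate tiers by mouse, plate and age. Confirm that clusters do not follow tiers and that the main age effects persist in globin-free wells.

The evidence for that frequency is limited, so rely on your own histogram. The gain from adjustment is also unmeasured, which makes the last check valuable. Treat tiers as categories, because they could reflect red-cell maturity as well as number.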